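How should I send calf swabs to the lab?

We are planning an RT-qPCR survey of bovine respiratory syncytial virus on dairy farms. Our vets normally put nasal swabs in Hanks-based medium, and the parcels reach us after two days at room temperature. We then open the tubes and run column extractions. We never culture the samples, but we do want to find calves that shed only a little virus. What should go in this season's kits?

Best answer: Send out tubes that already contain proteinase K. Nasal fluid carries RNases, and no extraction can recover RNA destroyed during two days in Hanks medium. Protease present from the start probably digests those RNases. Although you might expect the dilute enzyme to spoil, it keeps in plain water for a couple of weeks at room temperature.

Mix 20 µL of 20 mg/mL stock with 980 µL of nuclease-free water per tube, and use the batch within two weeks. Have vets insert swabs immediately. Within three days, heat the unopened tubes for 30 minutes at 37°C and 30 minutes at 75°C, then purify the RNA. Handle them as infectious until you have validated inactivation.

The supporting evidence is limited and concerns SARS-CoV-2, so check your own virus. Spike it at high and near-limit levels into fresh and aged tubes, with and without calf nasal fluid. Hold them for zero, one and three days at your worst shipping temperature, and compare with a commercial stabilizer. Confirm with paired calf swabs before reporting results.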